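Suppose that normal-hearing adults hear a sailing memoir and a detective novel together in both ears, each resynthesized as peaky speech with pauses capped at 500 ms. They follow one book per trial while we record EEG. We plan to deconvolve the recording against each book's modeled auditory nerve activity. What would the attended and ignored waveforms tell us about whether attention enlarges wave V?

Those half-second pauses evoke attention-dependent cortical responses. Assuming that responses add linearly, write the EEG spectrum as Y = HX + C + noise, where X is the regressor, H the wanted response and C the pause activity. Deconvolution gives, on average, H + mean(conj(X)·C)/mean(|X|²). Because pauses also shape X, the second term survives averaging as a slow shift across zero lag that could mimic brainstem attention.

To suppress C, zero the EEG during either book's silences exceeding 490 ms, preserving timing, before computing both waveforms. Since responses can also differ between stories, present every passage both attended and ignored, counterbalancing order.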